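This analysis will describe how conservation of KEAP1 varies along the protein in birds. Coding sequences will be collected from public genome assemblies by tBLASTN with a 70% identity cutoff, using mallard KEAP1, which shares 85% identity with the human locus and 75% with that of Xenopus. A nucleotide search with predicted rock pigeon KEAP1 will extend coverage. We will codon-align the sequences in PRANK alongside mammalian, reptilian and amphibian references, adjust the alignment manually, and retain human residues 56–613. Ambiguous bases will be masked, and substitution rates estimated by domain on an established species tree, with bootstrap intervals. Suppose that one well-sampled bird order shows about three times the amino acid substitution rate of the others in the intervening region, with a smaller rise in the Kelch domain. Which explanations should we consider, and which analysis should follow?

If the threefold acceleration proved false despite tidy alignments and narrow intervals, the error would probably lie in sequence collection, since bootstrapping cannot reveal whether the right sequence was retrieved. One possibility is that another BTB-Kelch gene was collected in that order. Such relatives, however, typically share only about 30–40% of their residues with KEAP1, whereas even the Xenopus orthologue shares 75% with mallard. A paralogue would have to pass 70% across much of the protein, which is implausible. It would also diverge strongly in every domain. Reciprocal searches and a gene tree can cheaply confirm this, including for the pigeon-derived hits.

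A second possibility is that assembly errors or misplaced exon boundaries produced stretches of wrong amino acids that masking would miss. These could inflate a terminal branch, but would have to recur across independent assemblies to accelerate a well-sampled order. Changes shared among its species and nested along the tree would make that explanation unlikely. The cutoff itself is more likely to discard highly divergent exons, understating the acceleration.

The result is therefore best read as real rate variation in KEAP1. The explanations to consider are relaxed constraint, including partial or complete loss of function, positive selection on redox sensing, and a higher background substitution rate or GC-biased gene conversion. The next analysis should estimate synonymous and nonsynonymous rates by domain, with that order as the foreground, using branch models, RELAX and a branch-site test. A parallel rise in both rates suggests a background effect, dN/dS moving towards one suggests relaxation, and sites convincingly above one suggest adaptation, provided AT-to-GC changes do not dominate. The unedited sequences should be checked for shared stops or frameshifts, and substitutions mapped onto Cys273, Cys288, the CUL3-binding surface and the NRF2-binding pocket.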